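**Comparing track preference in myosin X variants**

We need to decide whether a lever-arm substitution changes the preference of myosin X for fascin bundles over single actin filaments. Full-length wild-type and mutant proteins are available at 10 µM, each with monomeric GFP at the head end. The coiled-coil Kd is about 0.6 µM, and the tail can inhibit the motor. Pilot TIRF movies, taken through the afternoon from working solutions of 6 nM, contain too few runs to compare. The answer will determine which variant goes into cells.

1. Keep both proteins concentrated until use. About 84% of chains are paired at 10 µM, whereas a 6 nM solution decays toward 2%.
2. Finish and focus the actin chamber first. Then dilute, load immediately, and repeat with a new dilution for every chamber. This matters most, because dimers formed in the stock may last long enough to be filmed.
3. Try this before adding cargo or a zipper. Kd does not fix dimer lifetime, and autoinhibition can leave a sufficient active minority. A fusion could also alter the very track preference being tested.
4. Record at 5–10 frames per second in 1 mM ATP, since runs last roughly three seconds.
5. Count runs per actin length per minute in unbleached fields, noting time since dilution. Include an aged dilution. Slow dissociation is a likely but unproven explanation for activity, and fewer runs after aging would support it.
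6. Compare speed, run length and run frequency on both tracks within matched time windows, allowing for the number of filaments per bundle. Otherwise, sample age could masquerade as track preference and mislead the choice of variant.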